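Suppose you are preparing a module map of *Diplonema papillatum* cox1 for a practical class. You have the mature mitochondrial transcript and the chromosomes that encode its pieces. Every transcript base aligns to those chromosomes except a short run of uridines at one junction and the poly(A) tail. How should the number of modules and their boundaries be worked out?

A mature transcript consists of joined modules plus whatever is added or changed after transcription. Where clustered A-to-I and C-to-U editing changes a module's end, that end can fail to align and resemble an extra piece. Such a leftover would call for comparison with both neighbours' genomic flanks, allowing those substitutions.

Here, subtracting the appended uridines and the tail leaves only aligned sequence, so there is no leftover to explain. It follows that ordinary alignment is enough. Count each aligned block as one module, take its boundaries from the alignment, and mark the uridines and tail as additions.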